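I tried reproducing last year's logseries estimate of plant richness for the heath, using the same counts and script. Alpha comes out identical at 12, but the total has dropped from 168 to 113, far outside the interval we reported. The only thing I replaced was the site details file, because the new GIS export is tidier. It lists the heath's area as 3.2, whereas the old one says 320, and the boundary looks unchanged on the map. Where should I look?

Look at the area units. The new export is almost certainly in square kilometres while the script expects hectares, since 3.2 km² is 320 ha.

That explains the whole drop. The logseries total is S = alpha × ln(1 + N/alpha), where N is the number of individuals scaled up to the whole heath. Making N a hundred times smaller removes about 12 × ln(100), or 55 species, which takes 168 to 113. Alpha stays the same because it comes from the counts alone.

Confirm the units in the GIS export, convert the area to 320 ha and rerun, and you should get 168 and the original interval back. Check any other sites in that file too, and put the unit in the column name so the next export can't change it unnoticed.

Separately, if the script's standard error is about 2.9, it probably uses Fisher's variance, alpha × ln(2), which ignores how little you sampled. In that case, recompute it from your counts and areas, including uncertainty in alpha and in the number unseen.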